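A plant biologist naturally assumes that premixed growth medium follows the standard recipe. Yet it can contain citrate, which binds metals, lowers seedling iron and can open up zinc differences between genotypes that otherwise look alike.

A physiologist likewise expects brands of the euthanasia drug pentobarbital to be interchangeable. Yet one can nearly silence the response of excised rat arteries to flow while another preserves it, possibly owing to different additives. In each field, the name leaves something influential unspecified.

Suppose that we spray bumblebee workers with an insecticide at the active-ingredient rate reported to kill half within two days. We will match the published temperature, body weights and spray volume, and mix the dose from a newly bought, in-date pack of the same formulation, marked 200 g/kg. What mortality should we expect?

The prediction treats two purchases as equivalent because their descriptions agree. Wherever that is assumed, a change of supply can masquerade as a biological difference.

| Trusted description | What can vary | Mistaken inference |
|---|---|---|
| Medium name | Citrate | The genotypes always differ. |
| Drug and dose | Possibly additives | The artery cannot sense flow. |
| 200 g/kg | Active content | These bees are unusually tolerant or frail. |

Expect about half to die only if the real exposures match. A weaker pack should kill fewer and a stronger one more, and no analogy can tell us which we have.

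Commercial pesticides can stray far enough from their declared content to shift a toxicity result. Here chemical analysis can replace a comparison of brands. Assay three portions against a certified standard, and mix from the measured value. Confirm each solution's concentration at loading, and weigh sprayed discs before, during and after the series. Before comparing mortalities, calculate the delivered g/ha as measured g/L multiplied by measured L/ha.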